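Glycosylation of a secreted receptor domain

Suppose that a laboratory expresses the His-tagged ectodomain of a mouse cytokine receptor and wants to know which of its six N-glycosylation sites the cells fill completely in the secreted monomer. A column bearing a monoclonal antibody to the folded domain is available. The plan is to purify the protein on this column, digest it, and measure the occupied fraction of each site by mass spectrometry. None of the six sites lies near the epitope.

A result from this column alone might show a site as full when part of the secreted protein lacks a glycan there. Distance from the epitope is no guarantee. Soluble BG505 HIV-1 Env trimer isolated with the antibody PGT145 reads over 20% higher in occupancy at a few sites, some remote from the epitope, than trimer isolated by its tag and size exclusion. That antibody probably selects the more completely glycosylated molecules.

The receptor antibody may or may not behave similarly, so test it. Divide one harvest, passing half over the antibody column and half over Ni-NTA resin followed by size exclusion to collect the monomer. Compare all six sites individually, since a mean can conceal one discrepant site. If they agree within measurement error, either preparation will serve. If a difference recurs in a second harvest, give both values with their routes, as the tag value need not be the truer one.

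For this receptor, call a site fully occupied only when both preparations support it.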